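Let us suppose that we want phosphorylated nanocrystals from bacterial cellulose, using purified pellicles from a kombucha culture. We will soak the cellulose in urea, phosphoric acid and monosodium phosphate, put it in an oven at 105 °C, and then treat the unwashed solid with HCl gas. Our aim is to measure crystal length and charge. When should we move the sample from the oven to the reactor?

Urea decomposes slowly at 105 °C, so a sample can be dry long before it is cured. Without a wash, everything still in it meets the acid. In cotton treated with these reagents, cutting the cure short makes the solid go black almost instantly in HCl gas, at room temperature, and you cannot bring it back.

So we leave our sample in a vented oven for 72 hours. We don't take it out because it looks dry and white, or because its surface has turned a little brown. Only after three days do we blend it, let it pick up moisture from the air, and admit the gas.

Is that sure to work? For cotton with this formulation, you can rely on the full cure to avoid blackening. For bacterial cellulose, we are borrowing the cotton schedule against a risk it may share. A quicker cure is only something to try: split a small batch between that schedule and 72 hours, match the humidity and the unwashed HCl exposure, and rule it out if it alone blackens. Our pellicles will get the full three days.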